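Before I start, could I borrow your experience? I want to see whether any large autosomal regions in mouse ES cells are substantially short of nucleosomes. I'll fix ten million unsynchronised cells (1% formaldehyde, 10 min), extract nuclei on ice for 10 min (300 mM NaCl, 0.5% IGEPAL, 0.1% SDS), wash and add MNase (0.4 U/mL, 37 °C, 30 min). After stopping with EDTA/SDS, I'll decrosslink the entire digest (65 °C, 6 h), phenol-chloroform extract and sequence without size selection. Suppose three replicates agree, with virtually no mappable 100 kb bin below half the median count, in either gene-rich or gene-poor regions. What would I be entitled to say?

Your comparison is between each bin and the median, so what matters is whether something could lift a depleted region into the normal range. Copy number is one candidate, because many ES cells are in S phase and early-replicating, gene-rich regions contribute more DNA. Their advantage over the median is probably only roughly 20 to 30%, however. That could conceal a borderline twofold deficit, but would not rescue a region with a quarter of the usual nucleosomes.

Recovery could also differ, since MNase reaches open chromatin sooner and prefers AT-rich DNA. Decrosslinking the entire digest avoids selecting only soluble chromatin, fixation limits histone loss during extraction, and 100 kb bins average out much local variation. Provided the digest is mostly mononucleosomal, long stretches of unprotected DNA will have been destroyed and would appear as troughs.

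Without size selection, you will also count footprints of other proteins. These would have to replace hundreds of nucleosomes within a bin to hide severe depletion, which is unlikely. With paired-end reads, you can confirm this by recounting only nucleosome-length fragments.

You would be entitled to say that, averaged over these cells, virtually no mappable autosomal region is severely short of nucleosome-protected DNA at 100 kb resolution, whether gene-rich or gene-poor. Describe the detection limit as roughly twofold, since counts are not exact occupancies. That conclusion leaves room for modest regional differences, short nucleosome-free sites at promoters and enhancers, and depletion in a minority of cells, and it does not extend to unmappable repeats.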